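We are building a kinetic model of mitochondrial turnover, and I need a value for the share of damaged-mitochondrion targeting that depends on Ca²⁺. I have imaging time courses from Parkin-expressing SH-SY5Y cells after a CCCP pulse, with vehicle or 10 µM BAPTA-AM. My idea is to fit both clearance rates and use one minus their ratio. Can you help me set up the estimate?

Mitochondrial disappearance reflects both selective targeting and the cell's overall capacity for autophagy. BAPTA-AM at 10 µM can reduce that capacity, so your ratio may assign a shared degradation failure to targeting and inflate the parameter.

Before fitting, load cells as before with vehicle or 2.5, 5 or 10 µM chelator. Cross these conditions with the presence or absence of CCCP and of 200 nM bafilomycin A1, given for about 2 h. From LC3 blots corrected for loading, compute flux as LC3-II(with bafilomycin) − LC3-II(without).

Collect new time courses at a dose that keeps flux near its vehicle value. In Parkin-expressing RPE1 cells, 5 µM is a workable starting point, but its transfer to your line is uncertain. Inspect the confidence interval, because nonsignificance alone does not show preserved flux.

Calculate your ratio from those curves and label it as inhibition at that dose. Buffering may be partial, so it is not the whole Ca²⁺-dependent share. If no dose slows clearance while sparing flux, these data cannot supply a targeting-specific parameter.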